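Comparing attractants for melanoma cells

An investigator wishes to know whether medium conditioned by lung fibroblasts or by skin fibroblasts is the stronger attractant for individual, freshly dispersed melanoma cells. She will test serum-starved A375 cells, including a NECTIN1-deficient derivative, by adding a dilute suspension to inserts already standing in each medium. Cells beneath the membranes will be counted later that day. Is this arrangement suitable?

A transwell count depends on the state of the cells when they first meet the gradient. Starved A375 cells that have settled at high density migrate less than their NECTIN1-deficient counterparts, whereas scattered or newly plated ones largely lose that distinction. An experiment on restraint by cell–cell adhesion therefore needs a crowded insert, 12 hours of settling without serum, insulin or IGF1, and confirmation that the controls have formed junctions.

This investigator is asking what attracts individual, freshly dispersed cells. A dilute suspension exposed at once is exactly that population, and including an adhesion mutant does not alter the question. Letting the cells form a layer would replace the behaviour she wants to measure with a different one.

Her arrangement is suitable, and a reproducible difference between the media will stand for those conditions. She should load equal numbers of viable cells, use unconditioned medium as a baseline, stop all inserts after the same interval, and rank the two attractants for each line from independent repeats.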